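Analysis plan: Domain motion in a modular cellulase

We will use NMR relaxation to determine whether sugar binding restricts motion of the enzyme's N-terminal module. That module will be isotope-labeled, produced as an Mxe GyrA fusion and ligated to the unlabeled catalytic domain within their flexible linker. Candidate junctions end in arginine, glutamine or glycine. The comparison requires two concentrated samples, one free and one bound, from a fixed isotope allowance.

Obtaining both samples depends on the fusion surviving expression, so glycine will be our primary junction. Arginine and glutamine rank higher for cleavage, but intracellular hydrolysis can consume up to half of such fusions, against roughly a tenth or less for glycine. Release will use 200 mM MESNA in strongly buffered HEPES, pH 7.4, for at least 12 hours at room temperature. Because outcomes elsewhere are mixed, isotope purchase will await an unlabeled pilot measuring the intact fraction (from mass-corrected fusion and intein bands on a thiol-free gel) and ligated product per liter.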